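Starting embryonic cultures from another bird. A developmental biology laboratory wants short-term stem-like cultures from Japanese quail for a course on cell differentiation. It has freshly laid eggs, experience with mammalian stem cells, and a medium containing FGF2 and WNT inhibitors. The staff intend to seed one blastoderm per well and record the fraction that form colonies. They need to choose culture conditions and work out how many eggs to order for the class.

The feeder layer deserves attention before any other variable. A mammalian laboratory will naturally reach for primary mouse embryonic fibroblasts, yet mouse feeders are not interchangeable. For chicken blastoderm in this medium, primary fibroblasts yield colonies from only about a tenth of embryos, while the STO line supports most. Failure on primary fibroblasts would therefore say little about whether quail cells can be cultured.

The chicken evidence is itself limited, and quail may rank the feeders differently. Begin with STO, and verify the choice by assigning some spare embryos to each feeder under otherwise identical conditions. Use spare material to adjust inhibitor concentrations as well.

To prepare STO, propagate the cells in DMEM supplemented with 10% fetal bovine serum. Inactivate them for two hours with mitomycin C at 10 µg/mL, wash away the drug, and cryopreserve portions. Seed these into 24-well plates, precoated with 0.1% gelatin, one day in advance.

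Next, isolate each area pellucida, break it up gently with a pipette, and plate it separately. Include both IWR-1 and XAV-939, with FGF2 at 4 ng/mL. In chicken cultures, higher mammalian doses of FGF2 weaken passaging, and the mouse 2i inhibitors reduce colony numbers. Provide fresh medium daily. After two to three days, release the colonies with a five- to seven-minute Accutase treatment and transfer them to new feeders in 12-well plates.

Efficiency is the number of embryos forming flat, stem-like colonies divided by the number plated. Support the scoring by comparing POUV, SOX2 and NANOG with uncultured blastoderm and testing embryoid bodies for the three germ layers. Validate SSEA-1 staining in quail before relying on it. Divide the number of cultures required by the efficiency to estimate the embryos needed, then allow extra eggs for infertility and dissection losses. Derive the cultures shortly before the class, since maintenance beyond several passages should not be expected.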